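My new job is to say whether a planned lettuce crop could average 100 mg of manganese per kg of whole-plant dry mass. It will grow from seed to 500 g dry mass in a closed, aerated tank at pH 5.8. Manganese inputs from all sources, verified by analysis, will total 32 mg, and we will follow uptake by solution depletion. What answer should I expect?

The usual fear is that the feed won't match its recipe, but these inputs will be analyzed.

What catches my eye is that everything removed gets booked to one recipient. Calipers on a small mouse cheek tumor do something similar, counting the surrounding muscle as tumor. Manganese can leave solution without turning up in plants, sometimes more than half of it, so depletion may well flatter this crop. An actual uptake figure would need tissue weights and concentrations.

To mislead me here, though, the excess would have to turn a failure into an apparent success. Even complete depletion gives only 32 mg in 0.5 kg, or 64 mg/kg. That ceiling is already well below 100, and any unexplained loss puts the truth further below it.

I expect the answer to be no, and the planned solution measurements are enough to say so.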